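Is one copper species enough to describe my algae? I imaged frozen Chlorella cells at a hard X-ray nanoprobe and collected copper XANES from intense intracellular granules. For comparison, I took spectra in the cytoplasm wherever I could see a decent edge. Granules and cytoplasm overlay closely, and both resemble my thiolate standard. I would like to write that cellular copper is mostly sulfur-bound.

That claim needs bulk XANES from a frozen pellet of the same culture. By requiring a decent edge, you may have selected cytoplasm that is fairly copper-rich. It could resemble the granules even if most copper is spread thinly elsewhere and bound differently.

Compare the granules with the pellet, using one energy calibration and one set of standards. If they agree, your statement is supported. If they differ, suspect an unsampled pool and check sample handling. Without the pellet, describe only the measured locations and their relative copper loading.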